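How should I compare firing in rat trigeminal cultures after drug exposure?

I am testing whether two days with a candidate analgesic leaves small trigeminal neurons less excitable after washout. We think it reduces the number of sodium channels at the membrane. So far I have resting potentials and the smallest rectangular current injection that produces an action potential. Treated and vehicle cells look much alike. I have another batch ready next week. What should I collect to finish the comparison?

Most people would first patch more cells with the same protocol. That sharpens a measurement which may miss your effect. A rectangular pulse can recruit enough sodium channels for one spike before they inactivate, whereas a gradual rise tests whether enough remain available.

Add a 1 s current ramp in every neuron, starting from −60 mV and increasing the peak by 10 pA each sweep. Try a 1 nA limit, checking in vehicle cells that most fire below it, since these settings come from mouse neurons. Keep your pulses too, making them 1 s long and counting spikes at each whole multiple of rheobase up to four.

Your main outcomes are ramp rheobase and the proportion responding, the latter compared by Fisher's exact test. Do not discard silent cells. If they still spike to a pulse, treat their ramp rheobase as censored at the limit, because they may be the most affected.

Your drug may not behave this way. Comparing both waveforms within the same cells will tell you.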